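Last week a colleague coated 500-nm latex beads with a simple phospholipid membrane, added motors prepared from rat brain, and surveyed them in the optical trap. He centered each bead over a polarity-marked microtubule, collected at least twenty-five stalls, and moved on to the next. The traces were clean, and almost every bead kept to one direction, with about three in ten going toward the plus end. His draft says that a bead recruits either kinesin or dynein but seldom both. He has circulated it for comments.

Retest each bead after letting it tumble. Pull it up from the microtubule and coverslip, block the trapping beam for a moment while following it on camera, then retrap it and set it on the same microtubule. Allow about 45 seconds for pulling. Any bead that now stalls clearly the other way has both motors.

The draft treats twenty-five stalls as twenty-five chances to see the second motor. They are closer to one chance, because most of the surface cannot reach the track and a working bead probably turns very little. A fluid membrane does not ensure that distant motors get to engage.

With a plus-end share of p = 0.3, beads that all carried both motors would reverse on a fraction 2p(1−p) of first retests, or about four in ten. His interpretation predicts none. Before labeling an individual bead single-motor, he should collect nine active placements, which puts pⁿ + (1−p)ⁿ below 5% if beads are alike and placements independent. Until then, the draft can report only which way each bead pulled where it was placed.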